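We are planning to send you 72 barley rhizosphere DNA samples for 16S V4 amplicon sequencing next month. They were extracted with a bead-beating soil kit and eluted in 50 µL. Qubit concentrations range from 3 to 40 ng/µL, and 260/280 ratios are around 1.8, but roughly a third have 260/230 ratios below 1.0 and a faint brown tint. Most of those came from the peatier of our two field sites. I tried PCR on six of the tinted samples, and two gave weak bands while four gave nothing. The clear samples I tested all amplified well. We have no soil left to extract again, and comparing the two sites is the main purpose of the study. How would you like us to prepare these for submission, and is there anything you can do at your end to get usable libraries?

The tinted samples most likely contain humic acids from the peat, which inhibit PCR, and they are usually recoverable. Please try the following before shipping.

1. Test the same six at 1:10 and 1:50, with BSA at 0.4 µg/µL in the reaction. Also spike some undiluted tinted extract into a sample that amplifies well, since failure there confirms inhibition.

2. If dilution restores strong bands, send the extracts undiluted and tell us what worked. Aim for about 1 ng or more per reaction, as very low input makes profiles noisier.

3. If it doesn't, or the DNA gets too dilute, try an inhibitor removal column, such as Zymo OneStep, on a few of the more concentrated extracts first. Magnetic bead cleanup is an alternative for small volumes. Keep half of each extract in reserve.

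4. Apply whichever treatment works to all 72, so processing isn't confounded with site.

5. Send about 20 µL of each, frozen, with any extraction blanks and a sheet listing site, concentration and tint.

At our end, the options are BSA, an inhibitor-tolerant polymerase and further cleanup. We suggest a pilot of about eight samples from both sites, then running the full set under identical conditions, with randomized positions and a mock community.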